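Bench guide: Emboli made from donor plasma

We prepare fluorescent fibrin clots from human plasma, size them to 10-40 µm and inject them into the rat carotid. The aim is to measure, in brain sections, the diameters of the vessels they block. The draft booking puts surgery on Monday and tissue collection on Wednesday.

1. Move collection to Monday. Small fibrin clots can vanish from rat brain within 24 hours, even though clots last for days in mice.

2. Pilot collection immediately and at 1, 3, 6 and 24 hours. The evidence is thin, and human fibrin may clear at a different rate.

3. Add a low, known dose of differently colored polystyrene beads, and exclude brains with few or none. A failed injection otherwise looks like clearance.

4. Confirm that clots are visible in the immediate group, which checks the label, and measure vessels while clots remain plentiful.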